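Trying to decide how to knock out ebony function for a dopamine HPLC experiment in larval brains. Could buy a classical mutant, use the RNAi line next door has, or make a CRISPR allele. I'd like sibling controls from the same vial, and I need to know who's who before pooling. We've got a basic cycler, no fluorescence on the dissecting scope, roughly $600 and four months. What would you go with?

I'd buy the classical loss-of-function allele e^11 and genotype larvae by PCR across its roughly 500 bp deletion. The common e^1 is riskier, because its annotated insertion site can give a wild-type-sized band. Stocks may differ, so check whichever you buy. RNAi gives only partial knockdown, and CRISPR would stretch both your budget and deadline.

1. Cross to your wild type, locate the deletion with overlapping PCRs, validate flanking primers on parents and F1, and backcross twice more.
2. Intercross heterozygotes, giving a quarter mutant and a quarter wild-type siblings.
3. Dissect staged larvae in cold saline and immediately freeze each brain separately at −80°C, protected from light.
4. Genotype the matching carcasses, then pool brains in cold 0.1 M perchloric acid. Pilot 10 to 20 per pool, dissecting about five times that number.

Avoid sorting by Tubby with TM6B, because that balancer normally carries ebony itself, so your controls would be mutant too.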